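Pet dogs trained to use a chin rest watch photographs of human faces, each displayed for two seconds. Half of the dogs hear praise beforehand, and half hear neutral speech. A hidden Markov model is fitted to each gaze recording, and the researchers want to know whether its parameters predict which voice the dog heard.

Brief looks yield few fixations, so several models fit, and the random seed picks among them. Accuracy is therefore A(data, seed), even when averaged across photographs. Permuting labels leaves the second argument fixed, so it cannot show whether significance survives another seed.

It follows that you must vary that argument yourself. Prespecify at least ten seeds, and repeat fitting, cross-validation and about 2,000 dog-level shuffles for each. Confirm that shuffled accuracy averages near 50%, suspecting leakage if it is much higher. Report every seed's accuracy and p-value, and call mixed significance fragile.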